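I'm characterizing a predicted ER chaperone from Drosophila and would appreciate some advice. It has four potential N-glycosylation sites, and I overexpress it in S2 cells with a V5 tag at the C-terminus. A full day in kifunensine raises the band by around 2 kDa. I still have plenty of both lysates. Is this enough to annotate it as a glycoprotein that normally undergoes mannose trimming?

Use those lysates for one more gel first. Four glycans could retain 2 kDa of mannose, but a signal sequence left attached would weigh about as much. Mammalian EDEM1, which loses its signal slowly, can still run high after prolonged kifunensine even when stripped of N-glycans. Delayed cleavage is only a proposed cause, and your fly protein may behave differently.

Denature both lysates, split them, and digest half of each to completion with PNGase F. Load all four samples together, putting the two digests next to each other. Your V5 tag will reveal both cleaved and uncleaved protein.

If the digested bands drop to the same position, the shift came from N-glycans and your annotation is supported. If they stay apart, subtract their separation from the original separation. Only that difference can be credited to glycans, and only approximately.

To pursue a leftover gap, ask whether treatment increases the share that stays with membranes after carbonate extraction. Check Triton X-100 solubility too, since aggregates also sediment, and identify the N-terminus before claiming signal retention.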